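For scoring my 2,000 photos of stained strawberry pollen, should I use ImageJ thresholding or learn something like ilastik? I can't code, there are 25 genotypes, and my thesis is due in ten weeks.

I'd use ilastik. It needs no coding, takes a day or two to learn, and usually handles staining differences across genotypes better than a fixed threshold.

Choose the Pixel Classification + Object Classification workflow, and load about 25 photos covering your genotypes and staining days, including some ugly ones. Paint a few strokes for pollen and background, then label the detected objects as viable, aborted, clump or debris. Take care to include pale, shriveled grains, because missing them inflates viability. Export the object tables as CSV through Batch Processing, trying 20 photos before leaving the rest overnight. Excel's Power Query can combine the files, so put genotype and slide in each filename, working on copies.

Before the full run, hand-count one photo per genotype that you didn't train on, using Fiji's Multi-point tool. Agreement within about five percentage points, with no genotype badly off, is good enough and gives you a validation figure for the thesis. If one reads high, check whether small stained blobs beside viable grains are being counted, as can happen in grape pollen. If yours has them, label them as debris.

ImageJ thresholding is the better choice if your lighting and color are very uniform, or if many grains touch, since its Watershed command splits them easily. The macro recorder writes the batch commands for you. If you count total and viable grains in separate color channels, set the minimum size below the aborted grains for the total, and just below the smallest viable grains for the viable count, to exclude stained specks.

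Give automation one week. If it still isn't working, hand-score 200 grains from each of three replicates per genotype, picking photos at random. That's only a few days' work.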